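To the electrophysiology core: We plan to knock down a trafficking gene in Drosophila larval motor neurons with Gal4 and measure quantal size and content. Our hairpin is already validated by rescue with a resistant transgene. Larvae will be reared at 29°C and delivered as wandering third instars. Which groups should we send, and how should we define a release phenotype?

Reply: Off-target silencing would be most people's first question, but your rescue deals with it.

Consider instead that the knockdown requires a second foreign component. Any control missing both will lump the supporting component's effects in with the specific one. People measuring tagged proteins in delivery particles meet this when untagged particles give light too, possibly by activating the detection enzyme. A buffer blank makes that light look like cargo.

Your particle is Gal4, and its effects could be mistaken for the gene's. Muscle drivers at 30°C can depress quantal size by 35–40% while boosting content by around half. That is unexplained, and we can't assume a neuronal driver does the same, but it is reason to measure yours.

Please send four groups reared together: wild type, hairpin-only, heterozygous driver with a neutral hairpin, and knockdown. We'll compare the driver group with wild type to find any offset, and hairpin-only with wild type to check leak. A phenotype will mean a difference from the driver group. Requiring one from wild type too could discard a real reduction from a raised baseline.

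Also prepare crosses at 25°C. Heat can undermine compensation where receptors are impaired, so we'll retest any release defect there, with knockdown verified because cooling weakens Gal4.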